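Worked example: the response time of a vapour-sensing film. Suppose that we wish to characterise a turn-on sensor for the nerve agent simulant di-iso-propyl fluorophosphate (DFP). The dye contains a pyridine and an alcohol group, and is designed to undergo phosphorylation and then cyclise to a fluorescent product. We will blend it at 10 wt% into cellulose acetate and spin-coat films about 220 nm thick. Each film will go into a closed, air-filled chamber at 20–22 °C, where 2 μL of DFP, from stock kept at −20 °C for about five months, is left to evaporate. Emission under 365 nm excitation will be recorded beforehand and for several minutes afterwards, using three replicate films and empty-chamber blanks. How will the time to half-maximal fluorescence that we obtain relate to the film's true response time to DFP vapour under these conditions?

The measured half-time cannot be taken as the film's response time to DFP. It may well be much shorter, because the film can respond to acid in the stock before any appreciable reaction with DFP occurs.

DFP hydrolyses to hydrogen fluoride and di-iso-propyl phosphoric acid. Cold storage slows this, but five months with any moisture entering the container can produce meaningful contamination, and humid chamber air may add more. Protonating the pyridine places a positive charge on its nitrogen, just as cyclisation does, and can give very similar emission. Proton transfer is fast, whereas phosphorylation followed by ring closure in a solid polymer is likely to be much slower.

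Very little acid is needed. A square centimetre of this film holds roughly 3 μg of dye, or about 10 nmol, while 2 μL of DFP is roughly 10 μmol. Hydrolysis of only about 0.1% would therefore supply one equivalent of volatile acid. Replicate films share this contamination, and empty-chamber blanks cannot reveal it. The trace also includes the time taken for evaporation and mixing, which adds a delay of its own.

To obtain a meaningful value, we should compare untreated and freshly acid-scrubbed DFP, delivered at the same steady concentration in dry gas. An acid-only exposure and a dye lacking the alcohol would identify the protonation response. Reversal by base vapour would also indicate protonation, since the cyclised product should persist.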